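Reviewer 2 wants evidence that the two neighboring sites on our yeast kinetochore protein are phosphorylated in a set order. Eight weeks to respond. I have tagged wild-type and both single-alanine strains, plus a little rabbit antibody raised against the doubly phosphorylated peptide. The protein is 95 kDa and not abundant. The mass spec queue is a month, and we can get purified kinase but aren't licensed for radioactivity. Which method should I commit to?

Commit to Phos-tag westerns of your three strains, probed for the tag. If A must precede B, the A mutant should lose both phosphorylations, while the B mutant retains a singly phosphorylated form. If both retain one, that argues against a strict order. Your antibody alone cannot distinguish these outcomes, so save it for helping to identify the doubly phosphorylated band. Some diphospho antibodies also bind a single-alanine mutant phosphorylated at the remaining site, so assign any mutant signal by its Phos-tag position.

Start with 6% acrylamide, 25 µM Phos-tag and 50 µM manganese chloride, also trying half and double those additive concentrations. Prepare TCA extracts from cells synchronized at peak phosphorylation, include a phosphatase-treated control, and immunoprecipitate if the signal is weak. Wash gels in 10 mM EDTA, then plain transfer buffer, before wet transfer. Add a wild-type release time course to see whether the single form appears first.

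Resolution at 95 kDa is the main risk, particularly if other sites are phosphorylated, so allow three weeks and book mass spec now as your fallback. Ask for targeted analysis of immunoprecipitates from all three strains, and check that digestion gives a suitable peptide, since neighboring sites are hard to assign.

If cellular patterns are too complex, run a kinase time course with cold ATP on short recombinant wild-type and mutant fragments, which resolve better on Phos-tag. Because alanine can itself disrupt kinase recognition, identifying the predicted intermediate in wild type by mass spec would make the strongest case.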